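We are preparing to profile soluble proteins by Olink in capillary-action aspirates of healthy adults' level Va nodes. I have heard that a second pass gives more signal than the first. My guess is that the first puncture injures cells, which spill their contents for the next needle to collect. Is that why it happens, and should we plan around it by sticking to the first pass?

The effect is real in your setting. The second pass's first flush gives more soluble protein signal and closer agreement between donors, so staying with the first pass would lose your most informative sample.

Your explanation is possible, but it has not been shown. What is established is that ordinary blood carryover is insufficient. A needle of finger-prick blood gives less signal and lacks hundreds of the proteins that a broad panel finds in the aspirate. Those proteins likely come from the node or its lymph. Since injured cells might contribute, finding them does not demonstrate secretion. You can choose the tube without knowing the mechanism.

1. Under ultrasound, make two passes into the same node by capillary action, taking a fresh 23G needle for each.
2. Flush each needle four times with 1 mL of ice-cold PBS, catching every flush in its own tube. The later ones carry less signal.
3. Write down the colors. Repeat passes reportedly can be red, and it remains an open question whether red and clear samples do equally well. Redness alone is no ground for discarding one.
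4. Fill an identical needle completely with the same donor's finger-prick blood, and handle it exactly like the others.
5. Spin the tubes at 400 g for 5 minutes. Freeze the supernatants separately at −80°C, and pool only the aspirate cells.
6. Assay the first flush of pass two beside the first flush of the blood needle.
7. Compare them target by target, making no claim of node origin for anything at or below blood. Expect some proteins to appear only in blood, and expect donors to agree less on low-abundance ones. A protein missing from this diluted control may still be present in neat blood.

Write two passes into your protocol, and make the second pass's first flush your primary sample.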